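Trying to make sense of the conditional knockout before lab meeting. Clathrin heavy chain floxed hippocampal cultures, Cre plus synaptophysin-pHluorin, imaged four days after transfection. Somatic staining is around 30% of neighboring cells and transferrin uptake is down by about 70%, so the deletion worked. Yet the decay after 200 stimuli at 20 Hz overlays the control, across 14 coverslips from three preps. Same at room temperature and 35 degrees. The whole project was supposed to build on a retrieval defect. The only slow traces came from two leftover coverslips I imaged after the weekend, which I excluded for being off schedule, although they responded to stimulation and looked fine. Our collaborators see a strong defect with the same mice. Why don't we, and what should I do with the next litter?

Most likely you are imaging too early. Clathrin is long-lived, and vesicle retrieval can stay nearly normal with a quarter remaining, when transferrin uptake is already largely lost, then slow severalfold as depletion nears 90%. So your transferrin result doesn't show that enough is gone. Labs disagree on how much retrieval needs clathrin, so check this threshold in your cultures. Your two late coverslips fit that explanation. They are only a lead, since older or declining neurons could also be slower, but they are worth testing properly.

For the next litter, I'd do the following:

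1. Ask your collaborators for their residual clathrin level, interval after Cre, culture age, delivery method, stimulus and temperature. A longer interval, or early viral Cre, could explain the whole discrepancy.

2. Transfect sister coverslips together and image daily from four to eight days, including the exact interval of the weekend pair. Run age-matched controls with inactive Cre or empty vector, aiming for four or five coverslips per group. If possible, add an earlier transfection imaged on the same final day to separate depletion time from age.

3. Stain for clathrin in somata and reporter-positive boutons at each time point, and confirm that those cells express Cre. Plot transferrin uptake and the initial decay slope of peak-normalized traces against residual clathrin, aiming to reach about 10% of neighboring somata.

4. Add a smaller stimulus, such as 40 action potentials at 20 Hz, and your collaborators' protocol, in case your train recruits clathrin-independent retrieval. This is less likely, since deep depletion can block retrieval after short or long trains, at either temperature.

5. Set health and exclusion criteria beforehand, analyze blind, and record response amplitude, surface fraction and the ammonium chloride response. Prolonged depletion can shrink responses, so count nonresponders too.

If decay slows, rescue with wild-type clathrin and check that pH 5.5 buffer quenches the lingering signal, which separates failed retrieval from slow reacidification.

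If depletion reaches 90% or more, boutons are well depleted and decay is still normal under their conditions, swap cultures or raw traces with them. Also test rundown over repeated trains, because clathrin may be needed to regenerate vesicles after membrane retrieval, which a single decay can miss.

At lab meeting, present retrieval as tolerating 70% depletion at four days, show the two late coverslips separately as exploratory, and propose the time course before changing the project.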